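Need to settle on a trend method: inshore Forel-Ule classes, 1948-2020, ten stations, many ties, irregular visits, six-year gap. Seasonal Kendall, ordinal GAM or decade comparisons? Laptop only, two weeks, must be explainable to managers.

Use Seasonal Kendall. It suits ordered classes, tolerates ties and gaps, and is easy to explain.

1. Plot classes by year, since crews using only the Forel set (1-11) can create false browning. If early turbid samples stop at 11 while comparable later ones often exceed it, start where 12-21 appear consistently, or analyse Secchi depth if too little remains.
2. Take one median per station, quarter and year, leaving the gap empty.
3. Test each station with tie and serial correlation corrections (in R, use rkt with correct = TRUE). Combine stations only if their directions agree.
4. Repeat on the best-sampled stations and quarters, and check for a method change across the gap.
5. Show managers the share of readings in each colour band by decade. Sen's slope often comes out as zero with many ties, even when the trend is real.

An ordinal GAM is worth the time only if your plots show a reversal, which Kendall can miss. Decade comparisons alone are too sensitive to uneven visits.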